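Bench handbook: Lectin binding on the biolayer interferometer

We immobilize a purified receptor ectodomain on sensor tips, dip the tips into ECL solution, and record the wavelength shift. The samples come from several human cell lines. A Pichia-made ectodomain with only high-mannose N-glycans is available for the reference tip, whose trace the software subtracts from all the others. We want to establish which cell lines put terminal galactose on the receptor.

1. Inspect the unsubtracted Pichia trace beside an unloaded tip. Yeast glycoproteins without detectable galactose can bind ECL, GSL-1 and EEL, and may give more ECL signal than galactosylated protein. Subtracting that response would flatten or invert a true positive. The evidence is limited, mixed between labs and drawn from other assay formats, so check on this instrument.
2. Load the reference tip with sample protein treated with β1-4-galactosidase, because it should differ only in the sugar of interest. Verify removal by mass spectrometry and run a mock digest.
3. Match loading levels and test several concentrations, since unequal loading or saturation distorts rankings.
4. Using unsubtracted responses at a fixed time, set the cutoff at the mean plus three standard deviations of replicate digested tips. Investigate these first if they bind well above the unloaded tip.
5. Call galactose only when a sample exceeds the cutoff and digestion reduces its response. Also probe with microvirin, because mannose-rich receptor could give a misleading ECL response.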